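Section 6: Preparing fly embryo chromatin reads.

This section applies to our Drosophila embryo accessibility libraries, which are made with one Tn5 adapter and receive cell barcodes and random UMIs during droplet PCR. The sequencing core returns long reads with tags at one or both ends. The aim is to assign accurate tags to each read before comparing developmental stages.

1. Reverse-complement one end's tag and reconcile the cell barcodes, because conflicts suggest chimeras.
2. Expect most UMI pairs to match, because strands probably fold back and copy their own tags. Measure the fraction, since evidence comes from one mammalian platform.
3. Call matches using an edit-distance cutoff that few pairs shuffled within cells pass, because sequencing errors obscure true copies.
4. Keep matched reads and correct their UMIs against each other, since discarding these normal products can halve your data.
5. Keep unmatched and single-barcode reads without mutual UMI correction, because they lack a second copy.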